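**Translation inhibitors in ribosome proximity ligation assays**

A strong elongation block can remove the proximity ligation assay (PLA) signal that you meant to preserve. In HeLa cells, the signal between a polysome-associated RNA-binding protein and phosphorylated ribosomal protein S6 (phospho-rpS6) drops sharply after cycloheximide at 200 µg/ml for one hour. Emetine also reduces it, as does puromycin, which disassembles translating ribosomes. Mild cycloheximide, at 100 µg/ml for 15 minutes, leaves it intact. If you stall ribosomes harder to hold their partners in place, you risk missing a real association.

**Why it happens**

The cause of the loss after a strong block is not established. The protein may leave ribosomes when translation stays arrested. Alternatively, the treatment may lower the amount or accessibility of either antibody's target, giving fewer dots without any release.

Emetine and strong cycloheximide induce eIF2α phosphorylation, a marker of initiation arrest, while mild cycloheximide does not. That phosphorylation isn't known to cause or reliably predict signal loss, so an eIF2α blot flags stress but doesn't replace checking the signal itself.

**What to do**

1. Include drug-free cells as your reference, and a background control such as the tag alone. The signal is detectable without any inhibitor, and mild cycloheximide isn't known to improve it.
2. If you need to stabilize ribosomes, use cycloheximide at 100 µg/ml for 15 minutes rather than the stronger regimen or emetine. This is a working condition and not an optimum. Whether dose or duration matters more is unknown.
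3. Compare dots per cell after your intended treatment with those in drug-free cells.
4. To probe dependence on translation, add separate arms with strong cycloheximide and puromycin. Before interpreting fewer dots as release, measure your protein and phospho-rpS6 in each arm, and check on a sucrose gradient whether the protein leaves the ribosomal fractions. The RNA-binding protein above sediments with polysomes after mild cycloheximide and loses its ribosome association after puromycin, but that doesn't show that stalling releases it.

**Limits**

This pattern rests on one protein, SDOS, in one cell line, and the loss after strong cycloheximide applies to its overexpressed, GFP-tagged form. Whether it holds for other proteins, other cell types or a ribosomal marker that doesn't depend on phosphorylation is open, so make the drug-free comparison in any ribosome PLA that uses an inhibitor.

Keep a stabilizing treatment if its signal matches the drug-free signal. If the signal falls, use mild cycloheximide provided it passes the same comparison, or omit the drug.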